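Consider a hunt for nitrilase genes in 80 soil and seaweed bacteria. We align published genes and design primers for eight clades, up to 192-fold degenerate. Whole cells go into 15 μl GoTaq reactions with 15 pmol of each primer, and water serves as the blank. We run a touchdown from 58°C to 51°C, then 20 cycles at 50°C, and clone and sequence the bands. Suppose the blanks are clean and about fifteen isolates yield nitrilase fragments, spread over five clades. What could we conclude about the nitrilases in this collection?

Your positives and negatives carry very different weight. For the positives, the worry is that something other than an isolate's nitrilase gene made the band. Taq preparations can carry bacterial DNA, and degenerate primers will misprime at 50°C. However, clean blanks and varied sequences from particular isolates make reagent contamination unlikely, and sequencing weeds out unrelated products. Just check that the fragments group with true nitrilases rather than related amidases.

A whole clade could be missed because its primers fail under the shared programme. Each primer is at 1 μM, so a 192-fold pool supplies only about 5 nM of each variant. That is less severe than it sounds, because near matches also prime at these temperatures, and recovering five clades shows that the conditions broadly work. It doesn't validate the other three pairs, though, and one mismatch at a 3′ end can hide a gene.

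The cells also bring more than template. Their walls can withhold DNA, especially in spore formers and actinobacteria such as Rhodococcus, while slime, agar and salt from marine medium can inhibit a 15 μl reaction. A water blank reveals none of this. It could easily cost you some isolates, but it cannot create a nitrilase sequence.

You could therefore conclude that at least fifteen or so of the 80 isolates, roughly 19%, carry putative nitrilase genes spanning at least five clades. Both figures are minimums, and the fragments don't establish intact genes, activity or substrate range. The other three clades are simply undetected. To say more about the negatives, run a 16S PCR on the same cell material and test each unproductive primer pair on a known template. The positives are ready to take forward to full-length cloning and activity assays.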